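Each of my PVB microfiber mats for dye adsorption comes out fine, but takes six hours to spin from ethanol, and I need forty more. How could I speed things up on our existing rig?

Try raising the flow rate first, since PVB in ethanol often tolerates several mL/h. Increase it in 25% steps, nudging up the voltage to keep the cone steady, and back off when it drips or the fibers land wet. A few extra centimeters of distance helps drying.

If that isn't enough, run two to four needles 3 to 5 cm apart, ideally each with its own syringe, and rotate or move the collector for even coverage. Doubling the flow per needle with three needles would bring six hours down to about one, provided your extraction handles the extra ethanol.

Spin to the same mass per area, and compare fiber diameter and dye uptake with an existing mat before making all forty. If your tests only need small pieces, punch several from each sheet.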